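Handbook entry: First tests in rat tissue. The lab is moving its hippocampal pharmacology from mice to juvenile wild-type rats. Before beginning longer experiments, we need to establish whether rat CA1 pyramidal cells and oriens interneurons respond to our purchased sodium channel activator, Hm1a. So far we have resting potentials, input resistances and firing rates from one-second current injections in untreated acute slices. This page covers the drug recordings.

1. Drive the cells through the Schaffer collaterals. Rates during long somatic injections can conceal a response, probably because they bypass dendritic amplification of synaptic input.
2. Record near −60 mV with at most 50 pA of holding current and no blockers, so that cells start alike and the circuit stays intact.
3. Tune each cell to four to six spikes per ten stimuli at 1 Hz. Here a few millivolts decide whether it fires.
4. Add 50 nM Hm1a and retest at the identical intensity. This matters most, because retuning would erase the probability change you are measuring.
5. Treat both cell types as likely responders. Intact inhibition and NaV1.1 enrichment in interneurons do not make pyramidal cells a negative control.
6. Interleave vehicle recordings and monitor the fiber volley and field EPSP slope, since drift or stronger input can also raise probability.
7. Compare groups, because ten trials cannot classify one neuron. The expected rise rests on mouse tissue, so establish its size in rats against your own controls.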